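A label meant for a whole population often misses particular members, and whatever is distinctive about them then disappears from that population's description.

In mouse hearts shortly after infarction, a fluorescent reporter for the activation protein αSMA marks only a minority of the fibroblasts containing it, probably because fluorescence trails the protein. The bright cells are mostly genuine, but sorting sends most activated cells into the comparison group.

In developing cortex, small tracer injections identify neurons that project to lower brain regions, but miss the earliest-born group. Assigning every unlabelled neuron to the other class can reverse the apparent order in which the classes are born.

In each case, a convincing positive signal says little about who was left out.

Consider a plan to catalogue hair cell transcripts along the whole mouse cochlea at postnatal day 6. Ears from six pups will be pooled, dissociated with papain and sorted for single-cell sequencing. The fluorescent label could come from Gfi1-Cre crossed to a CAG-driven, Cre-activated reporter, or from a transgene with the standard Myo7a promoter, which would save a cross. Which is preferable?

The sorter, like the tracer, admits only what the label reaches. With the Myo7a transgene, basal outer hair cells would be discarded just as the dark fibroblasts are misplaced. The collected cells would look convincing, yet transcripts characteristic of basal outer hair cells would seem rare or absent.

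Choose the cross. The standard Myo7a promoter reflects the canonical isoform alone, which gives strong expression in inner hair cells, weak expression in apical outer hair cells and almost none in basal ones. These probably use a second start site. Unlike the heart's problem, this one is not cured by a later harvest. The replacement also needs checking, so first stain intact day 6 cochleae for MYO6 and record the labelled fraction of inner and outer hair cells in each turn. Begin sorting once coverage is nearly complete in all six groups.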